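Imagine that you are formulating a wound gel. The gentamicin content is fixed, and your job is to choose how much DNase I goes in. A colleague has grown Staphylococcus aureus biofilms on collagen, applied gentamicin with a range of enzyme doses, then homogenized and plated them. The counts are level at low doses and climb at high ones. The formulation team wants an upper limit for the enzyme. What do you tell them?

First, put the homogenates under a microscope and find out whether every dose leaves the bacteria equally dispersed. A plate registers one colony for a lone cell and one for a cluster of twenty. Staphylococcal clusters can pass through a homogenizer intact, yet come apart with DNase. Going from twenty living cells per particle to two raises the count tenfold, enough to conceal a further ninety percent kill. Cap the dose where the curve turns upward, and you might exclude your best formulation.

If clumping differs, wash out the gentamicin, divide every sample, and give half a brief digestion or mild sonication. You want counts that have plateaued, particle sizes that match, and no damage to a dispersed control culture. This is a reasoned procedure, and those checks are how you validate it for collagen.

Next, complete the design. You need vehicle, V, and antibiotic alone, A, plus enzyme alone, E, and the combination, C, at each dose. Count the treatment fluid and rinses too, and if you add another species, tally it separately.

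Now take mean log counts and work out E minus V. Is it positive? Suspect dispersal, remembering that growth could also raise it. Is it zero? Dispersal remains possible, because rinsing removes freed cells. Subtract that difference from C minus A, and put a confidence interval on the answer. A negative answer points to improved killing only if dispersal inflates counts about equally with and without gentamicin.

Then image intact biofilms at the top, middle and bottom, since the enzyme's effect varies with depth. Measure cluster areas, count single cells, and confirm loss of extracellular DNA with TOTO-1, counterstaining cells with SYTO 60.

Finally, choose your dose from the curve obtained at matched dispersion. If that curve is flat, you can tell the team that no tested dose detectably improved killing.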